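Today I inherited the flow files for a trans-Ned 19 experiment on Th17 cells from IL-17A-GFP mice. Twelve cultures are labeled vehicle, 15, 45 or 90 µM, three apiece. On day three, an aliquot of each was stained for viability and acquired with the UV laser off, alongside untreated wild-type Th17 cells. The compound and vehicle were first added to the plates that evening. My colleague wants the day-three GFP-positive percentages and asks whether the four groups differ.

Seeing trans-Ned 19 next to GFP makes me think about the gate. Cells loaded with this compound can look greener even when the UV laser is off, so a cutoff from vehicle cells can count treated negatives as positive, increasingly so with dose. In that case each concentration needs a gate from GFP-negative cells given the same amount.

That requires the compound to be in the sample, though. These aliquots were acquired before anything was added, and the dose labels only say what each culture was going to receive. They contain no drug to fluoresce. One common gate is right, and I'll analyze them in the ordinary way.

1. I'll confirm that all files share the same detector settings, and look at signal against time for interruptions in flow.
2. I'll select cells by forward and side scatter, keep singlets by area against height, and exclude dead cells with the viability stain.
3. I'll put the GFP cutoff at the 99.5th percentile of the live wild-type singlets. They were polarized too, so they provide a suitable autofluorescence background.
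4. I'll copy that cutoff unchanged to all twelve reporter files and look over each plot.
5. For each culture, I'll divide the events above the cutoff by the live singlets and multiply by 100, remembering that about 0.5% of negative cells pass by construction.
6. I'll plot the three values in each group with their mean, and compare the gaps between groups with the spread within them.

I can report those percentages as they stand. Any difference between groups is baseline variation among cultures or samples, and my colleague should know about it before interpreting later time points. These files need no additional controls or correction.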